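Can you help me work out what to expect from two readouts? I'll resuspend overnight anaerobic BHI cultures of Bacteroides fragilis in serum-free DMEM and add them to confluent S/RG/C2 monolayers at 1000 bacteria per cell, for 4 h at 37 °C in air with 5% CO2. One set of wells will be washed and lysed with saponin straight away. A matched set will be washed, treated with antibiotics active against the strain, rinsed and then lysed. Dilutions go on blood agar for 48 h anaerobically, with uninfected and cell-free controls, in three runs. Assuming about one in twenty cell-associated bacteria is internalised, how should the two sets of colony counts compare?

If I imagine getting a wrong ratio despite clean controls, my first suspect is the four hours in air, since uninfected wells say nothing about bacterial survival. To distort the ratio, oxygen would have to kill surface and internalised bacteria at substantially different rates. But Bacteroides fragilis is unusually aerotolerant, with catalase, superoxide dismutase and a strong oxidative stress response, and it can survive in air for a day or more. I expect it to stop growing but remain recoverable on anaerobic blood agar, so major losses in four hours are unlikely.

The step my controls really cannot see is antibiotic entry into the epithelial cells. Cell-free wells can confirm extracellular killing, but a drug that also killed internalised bacteria would make invasion look too rare. That would take both good penetration and rapid intracellular killing. Nothing stated points to this, and a short exposure to a poorly penetrating drug, followed by the planned rinse, should keep the loss small compared with a twentyfold difference.

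I therefore expect the antibiotic-treated wells to give about 5% as many colonies as those lysed immediately, a drop of roughly twentyfold or 1.3 logs. The immediate lysate counts attached plus internalised bacteria, while the treated lysate counts only the protected, internalised ones. For illustration, 1,000,000 colony-forming units per untreated well would correspond to about 50,000 after treatment, leaving 950,000 attached outside.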